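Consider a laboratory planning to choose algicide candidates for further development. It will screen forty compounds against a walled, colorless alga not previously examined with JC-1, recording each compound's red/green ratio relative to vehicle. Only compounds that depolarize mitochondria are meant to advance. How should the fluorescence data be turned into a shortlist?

The natural first move is to advance the lowest ratios. That could discard the wanted compounds, because in one walled alga, Prototheca wickerhamii, the depolarizer CCCP can raise the ratio. Whether this species does likewise must be checked with vehicle and CCCP in every run. Shortlist low ratios only where CCCP clearly lowers the ratio and treated cells are intact and free of compound fluorescence. Otherwise, reversing the ranking is no solution, as the dye may not reflect potential. Record shifts as possible mitochondrial perturbations of unknown direction, and postpone selection until an assay passes its control.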